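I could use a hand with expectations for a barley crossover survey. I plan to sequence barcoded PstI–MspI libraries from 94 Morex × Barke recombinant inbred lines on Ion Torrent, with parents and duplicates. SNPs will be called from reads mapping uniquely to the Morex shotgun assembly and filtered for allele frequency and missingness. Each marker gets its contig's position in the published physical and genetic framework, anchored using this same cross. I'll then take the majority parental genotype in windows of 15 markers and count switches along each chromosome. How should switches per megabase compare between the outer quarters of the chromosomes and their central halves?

Barley concentrates its crossovers towards the chromosome ends, with very large, nearly silent regions around the centromeres. The question is whether your processing could hide that contrast.

Misaligned reads or misplaced contigs could add false switches. However, isolated errors rarely overturn a 15-marker majority, and anchoring with this same cross makes the broad order dependable. Fine order is poorest near the centromeres, but markers there mostly cosegregate, so shuffling them changes little. Erasing the contrast would take several false central switches per chromosome in a typical line, which is implausible.

Marker spacing and smoothing also matter a little. PstI favours gene-rich distal DNA, so central crossovers will be located less precisely, though flanking markers still reveal them. Your windows will miss some terminal crossovers and close pairs, modestly reducing the distal count.

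Expect switches per megabase to be several times higher in the outer quarters, roughly five- to tenfold, with quarters defined by physical length. Most lines should show about two to three switches per chromosome, predominantly distal. These accumulate over the selfing generations, giving nearly twice the single-meiosis rate, but that applies to both regions and leaves your comparison intact.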